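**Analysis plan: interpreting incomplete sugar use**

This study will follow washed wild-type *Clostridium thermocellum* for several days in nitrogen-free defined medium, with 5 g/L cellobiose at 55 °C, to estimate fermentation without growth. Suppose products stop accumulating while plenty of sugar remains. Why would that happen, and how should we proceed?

Nitrogen-deprived cells stop fermenting here after approximately 24 hours, with about half the sugar unspent. Loss of the ammonium that activates glycolytic enzymes is one untested explanation, and loss of enzymes or viability is also possible.

For multi-day estimates we will limit sulfur, which permits fermentation without growth, although a matched comparison is lacking. We will keep urea, omit sodium sulfate, reduce cysteine to 0.01 g/L and allow about one doubling. Because rates still decline, we will report them by interval, using moles of cellobiose consumed minus half the moles of glucose released.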